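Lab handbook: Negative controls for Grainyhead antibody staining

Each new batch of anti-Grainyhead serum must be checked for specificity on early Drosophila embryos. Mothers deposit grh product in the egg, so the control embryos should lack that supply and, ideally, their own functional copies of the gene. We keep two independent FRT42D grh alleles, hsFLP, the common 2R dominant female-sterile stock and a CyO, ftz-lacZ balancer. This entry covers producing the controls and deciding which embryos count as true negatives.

The usual approach is to induce germline clones over FRT ovoD, but the common 2R ovoD chromosome is lethal over grh alleles, so the mothers you need never emerge. The transgene probably disrupts grh, although this has not been mapped. Neither extra vials nor matching FRT sites will help. Mark the clones with GFP instead.

1. Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males. The GFP must be maternally expressed and share the mutation's arm and FRT, so that homozygous mutant clones lose it.
2. Heat-shock the larvae to induce recombination, starting with 37°C for one to two hours on two consecutive days. Avoid X-rays, which are suspected of disturbing patterning.
3. Leave one vial unshocked. Its grh/GFP females should lay essentially only fluorescent eggs, confirming that dark eggs depend on recombination.
4. Collect straight-winged virgins and mate them to males without GFP, so that fluorescence reports only the mother's germline. Wild-type fathers give maternal loss alone. Heterozygous fathers also remove zygotic function from half the clone-derived embryos.
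5. Hand-pick GFP-negative embryos before fixation, using GFP and non-GFP stocks as references. Heterozygous germlines load every egg with GFP, so dark embryos come from mutant clones.
6. Run a pilot, because nonrecombinant germlines keep laying and yields are low. The number to screen is target ÷ (GFP-negative fraction × fraction recovered at the right stage).
7. Check that half the picked embryos from CyO, ftz-lacZ fathers stain for lacZ. This reporter can go undetected without maternal grh, so a stripeless embryo may still make Grh and wrongly discredit your serum. If too few stain, validate another marker or record zygotic genotype as unknown.
8. Compare closely staged embryos, record the range of staining, and repeat with the second allele and deficiency-bearing fathers. Paternal tests alone cannot exclude linked maternal-effect mutations.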